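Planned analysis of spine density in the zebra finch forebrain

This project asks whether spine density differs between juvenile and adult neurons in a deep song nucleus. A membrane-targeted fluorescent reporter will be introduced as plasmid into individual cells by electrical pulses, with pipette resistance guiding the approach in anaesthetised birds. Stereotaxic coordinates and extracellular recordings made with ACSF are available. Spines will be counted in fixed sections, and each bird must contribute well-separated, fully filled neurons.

**Solution.** Labelling pipettes will contain potassium gluconate internal solution. Reusing our recording ACSF risks empty sections, since in mouse cortex it supports cell detection but can fail entirely to give expression. We will mix 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm), add dye and 50–300 ng/µl plasmid, and filter.

**Cell selection.** Advancement will end at a sustained resistance increase of 8–10%, and pressure will be released without suction. Contacts that remain silent for 1–2 minutes will receive single 10–200 nA pulses lasting 2–5 ms. Only spiking cells will qualify.

**Delivery.** Trains will begin near −12 V, using 0.5–2 ms pulses at 50 Hz for about one second. Sites will lie at least 200 µm apart, with perfusion after 4–7 days.

**Validation.** These choices derive from limited mouse work, so two or three birds will be processed first. Contacts without expression will prompt checks of solution and plasmid. Spine analysis will include only isolated cells that match logged sites.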